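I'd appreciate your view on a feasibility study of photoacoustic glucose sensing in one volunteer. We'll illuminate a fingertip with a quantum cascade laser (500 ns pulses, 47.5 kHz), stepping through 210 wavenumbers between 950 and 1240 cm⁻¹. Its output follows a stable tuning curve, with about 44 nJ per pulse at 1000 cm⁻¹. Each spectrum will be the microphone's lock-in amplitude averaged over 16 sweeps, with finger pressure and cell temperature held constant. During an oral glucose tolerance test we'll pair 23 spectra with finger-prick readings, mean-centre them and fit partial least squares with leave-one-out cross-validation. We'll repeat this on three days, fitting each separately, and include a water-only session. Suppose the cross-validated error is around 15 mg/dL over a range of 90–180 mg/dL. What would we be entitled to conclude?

Photoacoustic amplitude scales with pulse energy, so the uncorrected spectra will carry the shape of the laser's tuning curve. Because that curve is stable, however, it multiplies each wavenumber by a fixed factor, which the regression coefficients can largely accommodate. It alters the weighting and noise across channels but cannot create variation that follows glucose. Correction matters for comparing band shapes with a glucose spectrum, and should make little difference to the prediction error.

The more relevant risk is slow change in the skin, such as hydration under contact. Glucose also changes smoothly, and leave-one-out validation retains each sample's neighbours in time, so drift can flatter the fit. Constant pressure and temperature limit this, while the rise and fall of glucose is harder to mimic than a monotonic trend. The water-only session provides the direct check: applying the fitted models to it should give a nearly flat trace, whereas a spurious excursion of tens of mg/dL would undermine the attribution to glucose.

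For scale, readings spread over 90–180 mg/dL have a standard deviation of roughly 25–30 mg/dL. An error of 15 mg/dL therefore explains roughly 65–75% of the variance, clearly better than predicting the mean.

With similar performance on all three days and a flat water control, the study would support feasibility: fingertip spectra track blood glucose in this volunteer, with about 15 mg/dL error under same-session calibration. Because each day is fitted separately, it would not establish prospective accuracy, transfer between days or people, or performance in hypoglycaemia.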